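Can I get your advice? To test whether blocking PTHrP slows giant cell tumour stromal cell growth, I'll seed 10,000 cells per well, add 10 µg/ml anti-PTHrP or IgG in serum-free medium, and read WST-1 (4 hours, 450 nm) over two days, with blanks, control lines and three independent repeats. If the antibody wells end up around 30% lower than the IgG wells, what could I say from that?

I start with what WST-1 measures, which is the reducing activity of the whole well. Blocking PTHrP signalling could lower activity per cell, but it would need a sustained drop of about 30% to explain everything. With both groups in the same medium and blanks subtracted, I think a difference in viable cells is more likely, although metabolism may contribute.

Next I consider what comes with the antibody. The IgG protein itself should do little to the dye, but azide inhibits respiration. A 1 mg/ml stock containing 0.1% azide would leave roughly 0.15 mM in the well, which could have a modest effect. I would check the labels and match the buffers. Preservative-free stocks would remove this concern, and unaffected control lines would argue against general toxicity.

The serum-free medium matters more for the wording. Primary stromal cells may divide little in two days without serum, so a 30% deficit could readily reflect cell death or detachment. The time course helps here, because a signal falling below its starting value suggests loss, whereas a shallower rise fits either slower division or division offset by death.

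I would say that anti-PTHrP lowered the WST-1 signal by about 30% relative to IgG, most likely reflecting fewer viable cells and consistent with PTHrP supporting their growth or survival. To say specifically that it slows division, I would add direct counts against day zero, EdU incorporation and an apoptosis measurement.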